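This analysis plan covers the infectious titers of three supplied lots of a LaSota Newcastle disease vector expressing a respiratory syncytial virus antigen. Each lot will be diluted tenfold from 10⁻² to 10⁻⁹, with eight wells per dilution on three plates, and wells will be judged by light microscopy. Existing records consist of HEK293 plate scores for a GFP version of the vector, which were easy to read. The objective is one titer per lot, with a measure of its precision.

A quick reuse of the HEK293 assay could understate all three titers while giving consistent replicates. Cells that respond clearly to a GFP vector may show only isolated rounding with a vaccine construct, so infected wells get recorded as negative. Each costs about 25% in this design. DF-1 cells are no remedy, since they may show no visible change. The primary assay will therefore use adherent Vero in serum-free VP-SFM.

**Qualification.** One vaccine lot will first be titrated on triplicate plates across candidate cells and media. We will confirm the combination that gives clear, early damage, the highest titer and healthy mocks. This is necessary because the preference for Vero rests on little evidence, in which cell and medium effects are confounded.

**Plating.** Wells will receive 15,000 cells in 100 µL of glutamine-supplemented VP-SFM. The following day, the medium will be exchanged for 100 µL of virus dilution with 1 µg/mL TPCK-trypsin. Mocks will receive equal trypsin. The vaccine construct will serve as the positive control, since its aggregates may be smaller than a reporter's.

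**Scoring.** Plates held at 37°C will be examined on days 4 and 7. A positive call requires aggregated round cells or monolayer disruption not seen in mocks.

**Verification.** After final scoring, wells will receive 100 µL of Alamar blue diluted 1:10 in PBS. Four hours later, we will calculate absorbance at 570 nm minus that at 600 nm. Infected wells read low, so the cutoff will lie below every mock.

**Calculation.** For each plate, log10(TCID50/mL) = x + d(S − 0.5) − log10(V), with d = 1 and V = 0.1 mL. The term x is the log10 reciprocal of the last fully positive dilution, and S sums positive fractions from that dilution onward, inclusive.

**Reporting.** We will give each lot's mean day 7 titer and coefficient of variation, expecting roughly 35%. Antigen expression requires a separate assay.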